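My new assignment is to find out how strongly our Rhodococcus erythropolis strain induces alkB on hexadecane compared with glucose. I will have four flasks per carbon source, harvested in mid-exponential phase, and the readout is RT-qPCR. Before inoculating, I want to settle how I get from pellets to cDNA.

Tough cells tempt me towards steel beads, but with Rhodococcus that could lose most of my samples. Lysozyme followed by TRIzol LS also fails in one strain, if not more. Lysozyme followed by an RNA Solo column gives visible rRNA bands almost every time, alkane-grown cells included, and detergent is usually unnecessary.

Quality varies, so each prep gets a gel, as well as DNase and a no-RT control. I'll give roughly 10 mg of wet cells an hour at 37 °C in 100 µL of 40 mg/mL lysozyme, then go straight into RNA Solo.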